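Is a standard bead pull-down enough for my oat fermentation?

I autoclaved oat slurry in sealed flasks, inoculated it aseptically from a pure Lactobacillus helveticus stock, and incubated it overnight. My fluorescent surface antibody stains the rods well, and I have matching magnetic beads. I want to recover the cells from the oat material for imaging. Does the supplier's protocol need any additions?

The usual routine of labelling, binding beads, washing and eluting has a weakness in mixed communities: other species can cling to the target and come through with it, however specific the antibody. That is when a brief trypsin treatment before the column is useful.

You put one strain into sterilised slurry, so there are no other species to carry along. Follow the supplier's protocol without trypsin. Sieve out coarse oat fragments so the column flows, capture as usual, and confirm that the eluate contains stained rods.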